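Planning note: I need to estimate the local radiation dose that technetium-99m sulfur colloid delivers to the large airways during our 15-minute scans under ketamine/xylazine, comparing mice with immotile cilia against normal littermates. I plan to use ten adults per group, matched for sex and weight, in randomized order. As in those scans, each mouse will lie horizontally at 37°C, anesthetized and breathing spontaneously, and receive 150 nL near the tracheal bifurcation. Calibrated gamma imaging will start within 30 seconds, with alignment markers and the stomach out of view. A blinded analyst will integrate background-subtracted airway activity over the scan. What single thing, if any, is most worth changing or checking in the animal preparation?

We are recording how much technetium remains in the airway region over time, and its integral is what sets the local dose. A flat curve could reflect immotile cilia, but we could also get one in normal mice, because ketamine/xylazine can slow mucociliary transport. That might shrink the difference between genotypes, which would matter if we wanted their natural clearance rates. Here, though, we want the dose delivered during scans under that very anesthetic. Any slowing belongs in the answer, and changing the anesthetic would give us the dose for a different procedure.

We can treat posture, temperature and the droplet in the same way. Lying horizontally limits gravitational drainage, holding 37°C avoids cold-induced slowing of cilia, and 150 nL is small against a tracheal volume of several microliters or more. Whatever effects remain also occur in the scans we are trying to represent.

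Next we ask whether counts could appear or disappear without a matching change in airway activity. Swallowed colloid collects in the stomach, which is out of view, and its passage through the esophagus should be brief. Sulfur colloid is poorly absorbed, so we expect little circulating background, and that is subtracted. The markers let us distinguish movement of the animal from movement of the tracer. With a six-hour half-life, physical decay removes only about 3% in 15 minutes, and that loss properly belongs in the integral. Starting within 30 seconds misses only about 3% of the interval, which is small beside the uncertainty of converting activity into absorbed dose in such a small structure. Matching, randomization and blinding cover the obvious routes to a spurious group difference.

We are left with little risk that the preparation misrepresents airway exposure during these scans, so we should keep it as it is, including the ketamine/xylazine.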